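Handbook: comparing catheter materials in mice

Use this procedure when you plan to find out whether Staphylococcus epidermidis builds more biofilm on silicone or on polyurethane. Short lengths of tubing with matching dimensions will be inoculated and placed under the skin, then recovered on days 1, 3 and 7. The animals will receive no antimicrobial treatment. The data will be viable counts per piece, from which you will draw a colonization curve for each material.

1. Leave the tubing intact. A side-by-side comparison with pieces split lengthwise is called for when judging a systemic antibiotic, because whole tubes may make an active drug look ineffective. This procedure measures biofilm formation alone, so whole tubes are the right implant.
2. Cut 1 cm pieces, using one batch of each material, so that surface area is consistent.
3. Coat them overnight in fetal bovine serum to provide a protein film like the one implants acquire in the body.
4. Incubate with 10⁶ cells/mL for 90 minutes at 37°C, then rinse away loose cells. Plate spares, since differences in initial attachment will help explain the later counts.
5. Implant both materials in separate pockets of each mouse, so that they share the same host. Allow several mice for each time point.
6. Recover the pieces, dislodge the biofilm and plate dilutions. Average log10 CFU for each material within each mouse, because pieces from one animal are not independent.
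7. Plot both curves and compare the materials using the within-mouse differences.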